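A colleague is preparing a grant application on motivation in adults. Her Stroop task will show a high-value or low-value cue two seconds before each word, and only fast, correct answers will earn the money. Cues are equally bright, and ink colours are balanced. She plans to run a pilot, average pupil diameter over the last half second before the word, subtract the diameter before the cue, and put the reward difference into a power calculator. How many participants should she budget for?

She should change the outcome to dilation slope before calculating anything. For each pilot participant, average the traces within each reward level and fit a straight line from −700 to +300 ms around word onset.

In this task, larger earned rewards steepen that line by a moderate to large amount, while pre-target size against a pre-cue baseline shows no reward effect. Her planned calculation would therefore rest on noise, and could demand an enormous sample or persuade her to drop a sound project.

Take each person's high-minus-low slope difference, and divide the mean difference by its standard deviation to obtain d. For a two-sided paired test at 5% with 80% power, she needs roughly 8/d² + 2 people. Small pilots estimate d loosely, so she should choose a conservative value.

Diameter within 50 ms of onset also reveals the effect when referenced to the 500 ms before the word, so the benefit need not come from measuring rate. I recommend listing that as a secondary outcome and basing the budget on slope.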